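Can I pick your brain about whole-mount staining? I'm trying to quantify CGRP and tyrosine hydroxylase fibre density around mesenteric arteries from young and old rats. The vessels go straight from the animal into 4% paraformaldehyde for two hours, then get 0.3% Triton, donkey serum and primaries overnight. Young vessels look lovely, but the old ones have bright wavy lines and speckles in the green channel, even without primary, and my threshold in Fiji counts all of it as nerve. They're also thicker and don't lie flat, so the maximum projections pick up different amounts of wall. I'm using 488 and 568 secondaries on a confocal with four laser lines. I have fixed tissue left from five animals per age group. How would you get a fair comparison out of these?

I'd restain the spare tissue with 568 and 647 secondaries and measure only the adventitia. The wavy lines are almost certainly elastin and the speckles lipofuscin, both most troublesome in green.

- Put the weaker marker, usually CGRP, on 647. Leave 488 empty to map autofluorescence, because lipofuscin can show in every channel.
- If speckles persist, use a lipofuscin quencher such as TrueBlack on both ages, avoiding detergent afterwards. Sudan Black works too, but adds far-red background.
- Slit vessels of the same branch order lengthwise and mount them flat, adventitia towards the coverslip.
- Collect stacks at about 1 µm steps with identical settings. Project from the outer surface to the start of the media, since a fixed depth samples thick and thin walls differently.
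- Apply Fiji's Tubeness filter, set one threshold using no-primary controls from both ages, then skeletonize and report fibre length per area. If background still interferes, count fibre crossings on a grid by eye, which may also rescue your existing stacks.

Stain both ages together, analyse blind, and average several fields from two or three vessels per rat, so n is five per group. Record circumference too, because a larger vessel can have lower density without losing any nerves.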